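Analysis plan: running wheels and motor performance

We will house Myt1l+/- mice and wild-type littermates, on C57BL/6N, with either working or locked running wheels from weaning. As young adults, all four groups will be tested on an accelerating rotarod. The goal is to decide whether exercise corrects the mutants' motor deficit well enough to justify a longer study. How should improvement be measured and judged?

**Outcomes.** Trials will continue to a fall or 300 seconds. Scorers will record that time, the time of the first complete passive rotation, and the rotation count. Trials without rotations will be marked and contribute their end time to both measures.

**Rationale.** The deficit in this line emerges mainly after the first rotation. Ending trials there could leave no visible deficit for exercise to correct. Using falls alone could lead us to describe longer clinging as restored coordination.

**Comparisons.** With the mouse as the unit of measurement and cage accounted for, we will estimate the genotype gap at both endpoints and how wheel access changes it. Each of two testing days will be reported. The early phase will be declared unaffected only if its confidence interval excludes a prespecified meaningful deficit.

**Interpretation.** Because exercise may alter weight, we will repeat the comparisons among same-sex animals of similar weight. Grip and beam results will be required before any mechanism is proposed.

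**Decision.** We will proceed if exercise meaningfully narrows the fall-latency gap by improving the mutants' times, and will state which phase improved.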